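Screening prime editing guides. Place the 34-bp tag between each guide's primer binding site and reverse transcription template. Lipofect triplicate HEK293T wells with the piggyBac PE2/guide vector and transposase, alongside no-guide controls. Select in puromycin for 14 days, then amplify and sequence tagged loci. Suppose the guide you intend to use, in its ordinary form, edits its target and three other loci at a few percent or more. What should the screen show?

The signal comes from tag sequence joined to genomic DNA, which requires nicking, priming, reverse transcription and flap incorporation. The main question is whether a tagged guide does this at the same places as the ordinary one. Its spacer, primer binding site and homology sequence are unchanged, and these largely determine site choice. The longer product may lower efficiency or alter the ranking of sites, but hiding a locus normally edited at a few percent would take a drop of roughly a hundredfold in a tag-enriched library. That is unlikely, since 34 bp is well within PE2's insertion range in HEK293T cells, and two weeks of selected, stable expression lets edits accumulate.

The integrated guide cassette also contains the tag, so it can yield reads even without editing, and no-guide controls will not reproduce that background. Those reads have guide and vector sequence beyond the tag, however, and can be separated during mapping. An inactive guide would give these vector reads and scattered mispriming products, without reproducible tag junctions at predicted genomic nick sites.

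The screen should therefore recover the intended target and all three off-target loci across the replicates, with tags beginning at the nick about three bases upstream of the PAM, and no corresponding signal in the no-guide controls. It may also reveal weaker sites. Tag counts will give only a rough ranking, so actual editing frequencies should come from amplicon sequencing with the ordinary guide.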